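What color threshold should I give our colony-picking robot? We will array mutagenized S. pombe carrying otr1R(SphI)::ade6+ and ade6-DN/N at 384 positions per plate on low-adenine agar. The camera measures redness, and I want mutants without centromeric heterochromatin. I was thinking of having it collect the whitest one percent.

Center the picking window on a clr4∆ reporter strain carrying ade6-DN/N, pinned on every plate. This control lacks all H3K9 methylation, yet on ordinary low-adenine YES plates it is pink, darker than with the missense allele ade6-m210. Your cutoff could therefore skip the mutants you want, and whiter does not mean less heterochromatin.

Shades differ between labs, and dense arrays are another reason to check, so image the control beside the parent and a native ade6+ strain first. Then collect its matches, send whiter colonies to a separate plate, and verify by reporter RT-qPCR.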